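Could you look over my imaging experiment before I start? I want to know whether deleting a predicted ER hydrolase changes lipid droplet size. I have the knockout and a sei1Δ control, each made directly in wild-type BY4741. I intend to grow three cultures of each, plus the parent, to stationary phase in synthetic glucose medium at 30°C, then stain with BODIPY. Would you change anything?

Go ahead at 30°C. The thing I checked was your background. Yeast restricted to steryl esters, such as dga1Δ lro1Δ, have too few and too small droplets at that temperature to show defects well, and I would give them a day at 37°C. BY4741 also makes triacylglycerol, so it has ample droplets and seipin loss is readily visible without warming.

Use the dye at 1 µg/mL, take stacks through whole cells, and measure roughly 1,500 droplets per genotype. Count droplets in 100 or more cells, confirm that sei1Δ is abnormal, and compare the knockout's full size distribution with the parent's.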